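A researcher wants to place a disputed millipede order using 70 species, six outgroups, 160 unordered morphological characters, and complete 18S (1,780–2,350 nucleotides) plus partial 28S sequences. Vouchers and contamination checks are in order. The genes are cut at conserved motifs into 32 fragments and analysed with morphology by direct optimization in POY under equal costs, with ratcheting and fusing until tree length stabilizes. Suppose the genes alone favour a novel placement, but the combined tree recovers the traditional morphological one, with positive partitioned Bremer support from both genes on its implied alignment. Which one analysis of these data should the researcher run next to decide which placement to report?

The first step is to ask why genes that prefer one placement alone should support another in combination. Contamination has been excluded, and stable lengths after ratcheting and fusing make a failed search unlikely. Genuine hidden support is possible, since morphology can settle other branches and thereby expose molecular signal. Long-branch attraction could also explain the novel placement, but would not establish that the support for the traditional one is sound.

Next, consider how much freedom the alignment has. The 18S sequences differ by up to 570 nucleotides, mostly in expansion regions where many arrangements cost nearly the same. Cutting at conserved motifs confines that ambiguity without removing it. Of 160 morphological characters, perhaps five or ten bear on this node. Under equal costs, shifting just one step in each of a dozen variable fragments would rival their entire contribution.

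This matters because direct optimization chooses homologies together with the tree. The implied alignment therefore records nucleotide correspondences fitted to the topology that morphology helped select. Rival trees scored on it are denied their own best correspondences, so they look artificially long. Both genes could thus show positive Bremer values without independently favouring the traditional placement. Resampling that matrix would inherit the bias, while varying POY costs would measure sensitivity but leave homology and topology entangled.

The researcher should therefore rerun the combined parsimony analysis, with partitioned Bremer support, on a fixed alignment built from rRNA secondary structure without reference to morphology or either tree, masking unalignable regions beforehand. Taxa and weights stay the same. If the traditional placement retains positive molecular support, it should be reported as corroborated. If the novel placement wins clearly, that is the one to report, and if morphology prevails against opposing or indifferent genes, the placement remains disputed. The bias is very likely present, although whether it accounts for all the apparent agreement is uncertain.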